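Can a model contain the wrong atom and still match the data? It can. An enzyme crystallised with zinc may still carry manganese. Tell the software that the site is zinc, with 28 electrons instead of 23, and it simply reports the site as about four-fifths full. You need separate X-ray measurements to identify the element.

Any fit can do this. Assert something false, and it will often find a second falsehood that cancels the first.

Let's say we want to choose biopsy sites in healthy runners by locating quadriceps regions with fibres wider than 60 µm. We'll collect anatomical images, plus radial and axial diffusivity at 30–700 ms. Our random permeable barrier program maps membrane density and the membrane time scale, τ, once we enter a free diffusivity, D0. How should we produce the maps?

Entering D0 is like naming the atom, and diameter will adjust as the site's filling did. You may want to enter axial diffusivity, since water seems unobstructed along a fibre. As it happens, that is probably too high in leg muscle. The model then needs extra membranes to explain the slow radial diffusion, so diameter falls, while permeability rises. We would overlook regions that meet our threshold.

Unlike the crystallographer, we can calibrate from the data we already plan to collect. Average radial diffusivity across a large region to suppress noise, and let all three parameters vary. Divide the resulting D0 by mean axial diffusivity above 50 ms, and expect roughly 0.9. Apply the cohort's ratio to each runner, then map with τ restricted to 350–750 ms. Ignore permeability, which is now mostly a product of your inputs. And because even random parameters yield lifelike diameters, repeat the maps with D0 10% higher and lower, and see which biopsy sites still qualify.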